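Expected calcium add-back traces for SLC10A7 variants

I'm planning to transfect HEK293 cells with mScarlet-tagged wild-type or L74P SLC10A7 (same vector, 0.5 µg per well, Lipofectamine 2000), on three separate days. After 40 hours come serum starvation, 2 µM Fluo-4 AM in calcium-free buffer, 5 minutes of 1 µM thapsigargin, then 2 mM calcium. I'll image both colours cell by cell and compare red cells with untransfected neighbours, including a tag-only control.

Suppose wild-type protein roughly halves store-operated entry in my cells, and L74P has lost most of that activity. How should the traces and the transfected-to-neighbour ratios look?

I first want to know how halving entry translates into fluorescence. Fluo-4 has a dissociation constant of roughly 0.35 µM, often higher inside cells. If calcium rises from about 0.1 to 0.7 µM in neighbours and to 0.4 µM with wild type, dye occupancy goes from 22% to 67% and 53%, respectively. That gives a response ratio near 0.7. Erasing the difference would take several micromolar calcium in both groups, which is unlikely here, so I expect some compression at the peak and less in the initial slope.

Next I wonder whether L74P could look inactive simply because there is less of it, since a proline can destabilize a membrane protein. It would probably need to be several times scarcer to mimic near-complete loss of activity. But mScarlet reports the amount of fusion in every measured cell, and transient expression usually spans tenfold or more. A shortfall that large would be visible, and the ranges should overlap enough to compare cells of equal redness. The design already covers this.

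I therefore expect a low baseline, a transient thapsigargin hump that largely subsides over five minutes, and then a rise over tens of seconds on calcium add-back to a peak and a sustained or slowly falling plateau. Neighbours and tag-only cells should nearly overlap, wild-type cells should rise more slowly to a lower level, and L74P cells should run with or just below their neighbours. After subtracting the signal just before add-back, I'd expect transfected-to-neighbour ratios of roughly 1.0 for tag only, 0.5 to 0.7 for wild type, and 0.85 to 1.0 for L74P, with the wild-type initial slope closest to 0.5. Suppression should deepen with red intensity for wild type and stay nearly flat for L74P.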